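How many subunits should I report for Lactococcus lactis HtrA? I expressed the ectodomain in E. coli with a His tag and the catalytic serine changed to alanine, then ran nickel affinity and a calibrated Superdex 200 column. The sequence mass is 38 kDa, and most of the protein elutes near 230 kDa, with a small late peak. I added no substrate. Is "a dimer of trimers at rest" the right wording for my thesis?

Best answer: Not yet, because the Ser→Ala substitution can itself turn a monomeric HtrA into a mostly hexameric preparation. Revert it, keeping the tag and boundaries, as these ectodomains can often be purified active. Confirm that the wild type is full length and cleaves β-casein, size both proteins at matched concentrations without substrate, and report the wild-type state, even if it is a monomer. Refolding the mutant to remove peptides won't do, since the mutation remains. The effect is documented for only one enzyme, so this comparison is how you learn whether yours shares it.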